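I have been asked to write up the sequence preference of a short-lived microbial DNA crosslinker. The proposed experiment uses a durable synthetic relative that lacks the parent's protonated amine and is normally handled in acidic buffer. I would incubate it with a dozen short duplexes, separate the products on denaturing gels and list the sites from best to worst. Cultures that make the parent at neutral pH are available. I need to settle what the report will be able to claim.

That list would describe the relative alone. Colibactin shows why: delivered by bacteria at pH 7.4, it almost completely fails at sites with two central GC pairs, yet its mostly cyclized, methylene-linked analog crosslinks them well at pH 5.

So I need both agents on a site the parent accepts and one it refuses, below saturation, with vehicle and isogenic nonproducer controls. The relative gets tested in acid and in the culture medium. For each lane I divide the crosslinked signal by crosslinked plus uncrosslinked signal, then order the sites separately for each agent. Agreement earns a wider panel of central, reacting and flanking changes, followed by mapping of the modified bases.

Should the orders differ, I can safely write, "The analog does not reproduce the parent's preference under these conditions." I could name the missing charge as the leading suspect, by analogy with colibactin. Writing "Removing the amine reverses specificity" would overreach, since I would not have isolated that change.

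Until rankings and reacting bases match, the report's claims about the parent will come from the cultures.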